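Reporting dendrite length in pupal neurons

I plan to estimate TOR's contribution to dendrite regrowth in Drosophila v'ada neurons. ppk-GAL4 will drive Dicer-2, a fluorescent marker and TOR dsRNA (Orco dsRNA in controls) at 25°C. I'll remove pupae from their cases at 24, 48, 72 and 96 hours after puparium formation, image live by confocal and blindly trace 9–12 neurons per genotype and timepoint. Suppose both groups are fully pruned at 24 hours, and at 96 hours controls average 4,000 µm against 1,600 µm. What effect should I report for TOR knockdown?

Confocal tracing of class IV dendrites was established largely in larvae, and relies on bright, nearly planar arbors beneath a transparent surface. Pupal v'ada neurons largely share these properties once the case is removed, because they regrow just under the abdominal epidermis. Pigment and bristles at 96 hours could hide fine branches, but both genotypes face this, and an extra 2,400 µm per neuron would have to disappear selectively to explain the gap. Complete pruning at 24 hours also gives both groups the same starting point.

Off-target silencing is possible with long dsRNA, particularly with added Dicer-2, and the Orco control cannot exclude effects specific to the TOR sequence. However, an accidental target would have to be silenced strongly enough to account for much of a large growth defect. Reduced growth is the expected consequence of losing TOR, which drives the protein and membrane synthesis needed to rebuild an arbor, so the intended target is much the likelier cause. A non-overlapping dsRNA would provide ordinary confirmation.

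The effect to report is a 60% reduction in regrown dendrite length at 96 hours with TOR knockdown, 1,600 versus 4,000 µm, with pruning complete at 24 hours. Because knockdown may be partial, complete TOR loss could have a larger effect.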